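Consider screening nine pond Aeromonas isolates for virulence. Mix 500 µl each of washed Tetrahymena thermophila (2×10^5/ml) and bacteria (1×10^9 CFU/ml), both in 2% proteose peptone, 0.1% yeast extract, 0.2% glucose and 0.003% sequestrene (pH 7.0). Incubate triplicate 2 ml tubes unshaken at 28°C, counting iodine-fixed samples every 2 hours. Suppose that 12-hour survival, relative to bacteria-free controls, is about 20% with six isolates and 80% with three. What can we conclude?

After mixing, you have 100,000 ciliates per ml and about 5,000 bacteria per ciliate. Each ciliate can divide, stall, lyse or die intact. Lysed cells vanish from the count, whereas iodine preserves recently dead ones too, so mix before sampling and score morphology.

Bacterial metabolism could harm them independently of virulence. However, 0.2% glucose is only 11 mM, and with peptone buffering I would roughly expect pH to bottom out around 5.5 to 6. Tetrahymena tolerates that, and substantial killing would need a pH below about 5. Oxygen will also fall in unshaken tubes, but the ciliates can swim to the surface, and three isolates at the same heavy inoculum allow 80% of control numbers. Crowding could explain that modest shortfall, but is unlikely to explain the fourfold split unless the groups grow very differently. Endpoint pH and turbidity would check this cheaply.

The denominator also moves, because control ciliates can multiply severalfold in 12 hours. A fivefold increase would make complete growth arrest read as 20% survival. That affects the wording without changing the ranking, and your two-hourly counts resolve it, since a fall below 100,000 per ml demonstrates killing.

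You can reasonably conclude that six isolates are strongly antagonistic to Tetrahymena and are your likely virulent candidates, while three show little virulence in this model. Report the percentages as relative ciliate abundance, and confirm in the relevant host before claiming that they cause disease there.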